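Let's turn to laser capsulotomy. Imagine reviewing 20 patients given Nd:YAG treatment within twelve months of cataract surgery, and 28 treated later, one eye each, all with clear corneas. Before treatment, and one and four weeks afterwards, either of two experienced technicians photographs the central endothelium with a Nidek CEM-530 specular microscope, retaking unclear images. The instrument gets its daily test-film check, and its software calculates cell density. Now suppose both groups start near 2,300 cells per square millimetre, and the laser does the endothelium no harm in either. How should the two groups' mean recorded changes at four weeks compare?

We should expect both mean changes to be close to zero, with no meaningful difference between the groups. Normal ageing removes only about half a percent of endothelial cells a year, and even the faster loss that lingers after cataract surgery amounts to little in four weeks.

Might measurement scatter create a difference? Each photograph samples a small patch, so suppose, roughly, that an eye's recorded change has a standard deviation of 5%, or 115 cells per square millimetre. Averaging over 20 and 28 eyes gives us standard errors of about 26 and 22 cells, and about 34 for the difference, only 1.5% of baseline. This scatter runs in both directions. Nor have we reason to expect more of it in one group, since both have clear corneas and similar densities, and share the technicians, checked instrument and software.

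Individual eyes may seem to gain or lose a hundred cells or more, but we should find both group means within a few tens of cells of where they started.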